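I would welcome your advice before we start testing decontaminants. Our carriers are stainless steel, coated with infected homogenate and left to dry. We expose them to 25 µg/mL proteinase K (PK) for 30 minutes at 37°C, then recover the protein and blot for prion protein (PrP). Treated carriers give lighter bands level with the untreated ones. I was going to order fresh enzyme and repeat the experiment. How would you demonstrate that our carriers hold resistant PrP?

Your enzyme may be fine. Steel-bound PrP can withstand PK without the 6–8 kDa size loss seen in suspension, so level bands do not prove that digestion failed.

Repeat your conditions with shaking, adding uninfected carriers made in exactly the same way, plus infected and uninfected homogenates. Give every sample a no-PK partner. Finish by putting reducing sample buffer directly into each reaction and heating to 95°C for 10 minutes. Keep infectious-material precautions, load matching carrier amounts and probe the PrP core.

The homogenates test your enzyme, since the uninfected one should disappear and the infected one should shift. The uninfected carriers provide the decisive control, because they must go from plainly positive to blank. Titrate PK if they do not. Once they clear, persistent bands from infected carriers demonstrate resistance at either position, and you should count them as contamination in your decontaminant tests.

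Little is known about how widely this pattern holds. You can check for seeding activity by testing your carriers directly in a real-time quaking-induced conversion assay.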